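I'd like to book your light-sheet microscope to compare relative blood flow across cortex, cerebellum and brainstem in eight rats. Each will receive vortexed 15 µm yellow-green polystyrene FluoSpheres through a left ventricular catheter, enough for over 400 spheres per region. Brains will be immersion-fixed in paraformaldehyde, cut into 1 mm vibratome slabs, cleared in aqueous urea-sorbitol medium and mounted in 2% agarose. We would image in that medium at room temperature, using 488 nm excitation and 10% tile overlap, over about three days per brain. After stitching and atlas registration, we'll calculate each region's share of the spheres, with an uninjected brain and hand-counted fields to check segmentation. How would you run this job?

Counting microspheres in place requires both the beads and their dye to survive clearing. FluoSpheres hold a hydrophobic dye within polystyrene, so organic clearing agents such as dichloromethane or dibenzyl ether could attack the beads or extract the label. An aqueous urea-sorbitol medium should leave them intact, as should paraformaldehyde. Three days at room temperature is unlikely to cause meaningful leaching, and light-sheet exposure should bleach such bright objects very little.

The price of gentle clearing is that myelin remains, so adult rat brainstem and cerebellar white matter will scatter more than cortex. In a whole brain, this could produce regional undercounting that resembles lower flow. In 1 mm slabs, however, the detection path is short, and 15 µm beads should stand well above tissue autofluorescence at 488 nm. The uninjected brain tests for false positives, while hand counts test whether segmentation misses dim or touching beads.

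Beads wedged in small vessels should stay put during immersion fixation, and those exposed by cutting represent roughly a few percent at most, with similar losses across regions. Any swelling would distort counts per imaged volume, but it does not change a region's share of the total. A 10% overlap is normally adequate for stitching, and counting afterwards limits duplicates.

Left ventricular delivery of vortexed spheres allows good mixing, and 400 spheres gives a counting error of roughly 5%. No reference blood sample is needed, because the endpoint is each region's fraction of the flow, which reflects its size as well as its perfusion.

The risk of a substantial regional counting bias looks low, and confidence in the approach is fairly high. The job should go ahead as planned, with the slabs imaged in their clearing medium.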